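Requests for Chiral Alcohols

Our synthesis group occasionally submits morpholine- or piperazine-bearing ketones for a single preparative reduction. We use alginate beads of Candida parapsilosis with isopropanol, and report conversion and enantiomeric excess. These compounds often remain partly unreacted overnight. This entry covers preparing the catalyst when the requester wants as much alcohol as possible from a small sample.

Most people gel with calcium and reject zinc as toxic, which can sacrifice substantial conversion on slow ketones.

1. Cure beads for 12 hours in chilled 2% w/v zinc chloride, then wash thrice in Tris. Even after this exposure, they can outperform calcium beads on amine-bearing substrates.
2. Compare matched calcium beads on the submitted compound over 24 hours, because the evidence is slim and easy ketones mask the difference.
3. Use zinc beads fresh, and choose calcium for extended recycling, because zinc's weakness emerges with repeated use.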